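Nine residues form the core of a peptide displayed to T cells by an MHC class II molecule. Yet leaving only two residues before that core, instead of four, can weaken the response, possibly because the outer residues stabilise binding.

Similarly, a membrane protein may catch a partner on an adjacent cell only when its own cell also carries that partner. Tests with one protein per cell then miss the interaction. Both designs keep the obvious participants but drop their supports.

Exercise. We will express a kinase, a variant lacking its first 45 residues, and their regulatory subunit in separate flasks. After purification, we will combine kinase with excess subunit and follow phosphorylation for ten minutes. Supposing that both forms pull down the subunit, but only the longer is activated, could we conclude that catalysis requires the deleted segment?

Solution. The variant has lost a flank, like the peptide, and is made in a partner-free cell, like the membrane protein. Although the mechanisms may differ, its activity too could be understated, making the segment falsely appear essential.

We could not yet conclude that. Truncations can bind yet fail on mixing, and still work after co-expression, probably because the partner guards against aggregation. The full-length control cannot detect this. Co-express each form with the subunit, purify through a C-terminal kinase tag, discard aggregates and compare equal enzyme concentrations with saturating subunit. Rescue would show that the segment is dispensable for catalysis in vitro.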